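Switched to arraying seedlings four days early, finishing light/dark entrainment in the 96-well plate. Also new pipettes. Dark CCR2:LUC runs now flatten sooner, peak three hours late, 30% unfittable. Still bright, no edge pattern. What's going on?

My best bet is the four days in the wells. Extra light/dark cycles in a 96-well plate can make rhythms damp sooner in darkness and delay phase by about an hour per cycle over the first few days, even on 3% sucrose. The failed fits probably just follow from the flatter traces. Why it happens is unclear, and seedling age may contribute. Go back to entraining on dishes, transfer at about six days old, late in the light period, and start recording at that dusk.

Next I'd consider the medium. Rhythms in darkness depend strongly on sucrose, so check that each seedling still gets your usual concentration, typically 2–3%, and isn't submerged or drying out. Also confirm that the plates see the same dawn, dusk and temperature as your dishes did. A different cabinet timer or time zero could explain a three-hour shift, though not the damping by itself.

The pipettes are least likely, and the bright signal argues against a shortage of luciferin. Weighing ten dispenses of water will settle that in minutes, as 100 µl should weigh 100 mg.

The quickest useful test is to split one sowing. Array half four days early, leave half on dishes alongside, then add those to the same plate on the day recording starts. Use the same pipettes and luciferin timing, with at least 24 seedlings per group. If only the early group is poor, the time in the wells is responsible. If both are poor, look at the cabinet, medium and dispensing. A third group, arrayed early but moved to fresh wells before the run, will show whether fresh medium rescues them. Report the percentage of failed fits and give each a relative amplitude error of 1 when averaging, or you will hide the weakest rhythms.

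If you must array early, make the stay as short as possible and equal across groups, and add seedlings to cover failures. Keep the plates unstacked under your usual light, use a clear, vented lid, and seal only just before recording, though this may not prevent the damping. Avoid pooling phases from the two methods.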